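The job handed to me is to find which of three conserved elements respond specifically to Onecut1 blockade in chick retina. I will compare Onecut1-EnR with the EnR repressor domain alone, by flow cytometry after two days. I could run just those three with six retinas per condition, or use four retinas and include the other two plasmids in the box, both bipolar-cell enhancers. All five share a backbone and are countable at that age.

With the first option, everything I measure is something I hope will rise. If a manipulation pushes most readouts upward, a panel like that looks like success, and extra replicates only make the shared push more convincing.

This fusion can indeed raise unrelated enhancers about two- to fourfold over EnR alone. That might be nonspecific activation, or more cells differentiating. Either way, I could hand back three significant hits with no specific response among them. An enhancerless plasmid would not reliably warn me, as it can stay near zero regardless.

So I will run all five, after checking that nothing ties Onecut1 specifically to the bipolar enhancers or their cells. Each gets both effectors and a constitutive marker, with four retinas per condition in each of two independent experiments. The bipolar fold changes will give me my own background, so I need not borrow a fourfold cutoff. I will call an element specifically upregulated only if it rises significantly and its fold change is clearly above theirs in both experiments.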